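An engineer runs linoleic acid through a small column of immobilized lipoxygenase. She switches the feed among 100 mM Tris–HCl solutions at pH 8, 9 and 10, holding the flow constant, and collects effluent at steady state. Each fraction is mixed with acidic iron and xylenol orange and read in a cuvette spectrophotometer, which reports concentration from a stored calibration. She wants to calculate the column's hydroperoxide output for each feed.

Each reading arises from two reactions in sequence. The column makes hydroperoxide, and that hydroperoxide then oxidizes ferrous iron to ferric iron, which forms a colored complex with the dye. The feed buffer is present during both reactions and can influence either.

For feed j, let Cⱼ be the product concentration and kⱼ the absorbance per unit concentration. Subtracting the reading for feed that has met no enzyme leaves

ΔAⱼ = kⱼCⱼ.

At flow Q, the true output is QCⱼ. The instrument divides by its stored slope k₀, so

reported output = true output × kⱼ/k₀.

Neither a cuvette nor steady flow removes this factor, and collecting more fractions only repeats it. Strong acid does not remove it either. Expect up to roughly twice the color from pH 10 Tris as from pH 8 Tris, even though both mixtures end up very acidic. Unchanged production could thus appear to double. The mechanism is uncertain and the evidence sparse, so every kⱼ has to be measured.

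1. Make a blank and a linoleic hydroperoxide series in each of the three feed buffers, matching batch and molarity.
2. Freshly combine ferrous sulfate at 2.0 mM, xylenol orange at 0.29 mM and perchloric acid at 440 mM in 9:1 methanol/water.
3. Add one volume of standard, effluent or control to five of reagent, such as 200 µL to 1,000 µL. Allow 15 minutes at room temperature and record raw absorbance at 570 nm.
4. Obtain kⱼ from the straight part of each series. Dilute any effluent beyond that range, and its control, in the corresponding buffer.
5. Calculate output = Q × D × ΔAⱼ/kⱼ, where D is the dilution factor.

Finally, put the same known product concentration into all three buffers. If each returns that value through its own slope, the outputs can be compared.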